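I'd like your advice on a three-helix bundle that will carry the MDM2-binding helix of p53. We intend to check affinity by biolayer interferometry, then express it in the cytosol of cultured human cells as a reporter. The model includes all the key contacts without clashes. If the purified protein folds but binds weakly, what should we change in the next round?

Redesign the core. For a folded, weakly binding graft used in oxidizing surroundings, I would test disulfides across the bundle, since even a distant one can improve apparent affinity more than tenfold. Your reporter must work in the cytosol, however, which is reducing. Disulfides are unlikely to persist there, so a gain on the sensor would be a poor guide.

Make several cysteine-free variants with repacked buried residues, preserving the MDM2 contacts. Purify the monomers, compare their binding with the parent's in reducing buffer, and move the tightest into cells.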